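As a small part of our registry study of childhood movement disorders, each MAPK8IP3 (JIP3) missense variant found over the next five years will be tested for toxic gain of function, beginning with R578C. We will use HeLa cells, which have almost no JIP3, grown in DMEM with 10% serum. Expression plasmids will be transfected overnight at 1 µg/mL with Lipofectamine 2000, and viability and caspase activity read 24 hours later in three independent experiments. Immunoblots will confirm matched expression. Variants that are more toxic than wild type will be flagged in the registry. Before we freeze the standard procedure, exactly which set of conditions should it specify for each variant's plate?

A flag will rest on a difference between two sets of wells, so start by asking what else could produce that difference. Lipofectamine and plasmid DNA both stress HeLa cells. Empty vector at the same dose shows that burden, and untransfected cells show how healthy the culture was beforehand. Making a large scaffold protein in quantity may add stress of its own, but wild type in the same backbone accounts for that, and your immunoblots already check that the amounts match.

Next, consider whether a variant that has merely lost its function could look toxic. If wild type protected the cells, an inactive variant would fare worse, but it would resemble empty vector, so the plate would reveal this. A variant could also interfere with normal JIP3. So far we have assumed that cells with almost no JIP3 are a blank background. They do leave a variant little normal JIP3 to interfere with, but is another protein doing its job? HeLa cells express the close relative JIP4, so your plasmid adds to a function that is already supplied. If that makes wild type harmful too, a toxic variant may have nothing to stand out against.

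Principles take you only as far as that suspicion. What follows was observed in a limited set of experiments and could not have been predicted: wild type and R578C both tend to cause apoptosis in ordinary HeLa, and only the variant keeps doing so once JIP4 is lowered. Why remains uncertain, and there is little evidence about other variants. A side-by-side knockdown on your first R578C plate would expose the effect.

Specify six conditions to guard against this masking: control siRNA or JIP4 siRNA, followed a day later by empty vector, wild type or variant. Compare each with its own vector wells, and flag variants that remain more toxic than both vector and wild type in depleted cells. Verify JIP4 loss at harvest.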